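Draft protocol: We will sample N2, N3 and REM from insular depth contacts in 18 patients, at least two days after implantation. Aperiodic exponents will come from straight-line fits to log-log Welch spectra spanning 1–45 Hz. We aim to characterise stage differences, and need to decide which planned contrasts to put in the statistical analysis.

Comments: All your contrasts would rest on a constraint nobody has checked, and fits compensate for bad constraints through their free parameters. NMR fits that force bound and free protein to relax equally fast can undercount bound protein while looking excellent.

Your constraint is the absence of a spectral knee. N3's lower knee will steepen its line, yielding a misleading exponent contrast. With a knee included, current, limited evidence puts the three exponents nearly level.

1. Fit log10 P = b − log10(k + f^χ), comparing it with the line by BIC per stage.
2. Flag knees outside 1–45 Hz.
3. Test χ against a prespecified equivalence margin.
4. Base the primary contrasts on knee frequency, k^(1/χ), predicting N3 below both N2 and REM.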